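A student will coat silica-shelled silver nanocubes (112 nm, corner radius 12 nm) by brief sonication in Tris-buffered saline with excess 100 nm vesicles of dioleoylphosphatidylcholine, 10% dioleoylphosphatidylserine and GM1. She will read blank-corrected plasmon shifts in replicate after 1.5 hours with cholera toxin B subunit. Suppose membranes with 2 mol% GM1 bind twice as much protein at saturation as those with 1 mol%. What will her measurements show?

The plasmon shift reports the refractive index change near the cube, which for a thin protein layer is approximately proportional to bound mass. The comparison holds if the two preparations have the same sensitivity and membrane coverage.

Incomplete coating could leave bare silica, intact vesicles or multilayers. However, fluid phosphatidylcholine-rich vesicles fuse readily on silica in saline, and a 12 nm corner radius is a bend that a bilayer can follow with the help of adhesion. More importantly, defects would have to differ between the preparations to distort a proportional signal. The extra GM1 changes the anionic lipid content only from 11% to 12%, so coverage should be very similar. Protein adsorbed on bare patches would add a common offset that does not cancel in a ratio, but even an offset of a tenth of the smaller signal would only reduce 2.0 to about 1.9. A GM1-free membrane would reveal it.

Excess vesicles introduce a difference that does not cancel, because any left in suspension bind protein, and those with 2 mol% GM1 bind more. This can move the titration curve towards higher added concentrations, but it leaves the plateau unchanged once protein is in excess.

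The optical response should also remain linear. The protein sits at the same distance from the silver in both samples, and the extra GM1 headgroups are already included in each membrane's baseline. With five GM1 molecules per pentamer, coverage would be roughly 10% and 20%, and such thin, partial layers are far from saturating the sensor.

Her measurements should show a red shift that rises to a plateau, with the blank-corrected plateau for 2 mol% GM1 about twice that for 1 mol%, provided that both titrations reach saturation.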